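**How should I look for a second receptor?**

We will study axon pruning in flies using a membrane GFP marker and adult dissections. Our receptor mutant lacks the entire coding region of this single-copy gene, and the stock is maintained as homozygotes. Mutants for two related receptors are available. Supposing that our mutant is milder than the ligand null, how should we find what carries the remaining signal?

**Best answer**

Mild mutants can reflect expression from a gene assumed silent, just as a T7 plasmid can yield protein in bacteria lacking T7 polymerase. Thus draper Δ5 retains protein and usually prunes normally, while a coding null is fully penetrant. An unverified allele can send you after a partner that isn't needed.

Leakage requires a template, however. Your flies have no coding sequence, and their homozygous mothers have none from which to supply product.

Proceed to double mutants with each related receptor. Score them alongside the single mutants, ligand null and wild type, looking for a combination that matches the ligand null in frequency and severity.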